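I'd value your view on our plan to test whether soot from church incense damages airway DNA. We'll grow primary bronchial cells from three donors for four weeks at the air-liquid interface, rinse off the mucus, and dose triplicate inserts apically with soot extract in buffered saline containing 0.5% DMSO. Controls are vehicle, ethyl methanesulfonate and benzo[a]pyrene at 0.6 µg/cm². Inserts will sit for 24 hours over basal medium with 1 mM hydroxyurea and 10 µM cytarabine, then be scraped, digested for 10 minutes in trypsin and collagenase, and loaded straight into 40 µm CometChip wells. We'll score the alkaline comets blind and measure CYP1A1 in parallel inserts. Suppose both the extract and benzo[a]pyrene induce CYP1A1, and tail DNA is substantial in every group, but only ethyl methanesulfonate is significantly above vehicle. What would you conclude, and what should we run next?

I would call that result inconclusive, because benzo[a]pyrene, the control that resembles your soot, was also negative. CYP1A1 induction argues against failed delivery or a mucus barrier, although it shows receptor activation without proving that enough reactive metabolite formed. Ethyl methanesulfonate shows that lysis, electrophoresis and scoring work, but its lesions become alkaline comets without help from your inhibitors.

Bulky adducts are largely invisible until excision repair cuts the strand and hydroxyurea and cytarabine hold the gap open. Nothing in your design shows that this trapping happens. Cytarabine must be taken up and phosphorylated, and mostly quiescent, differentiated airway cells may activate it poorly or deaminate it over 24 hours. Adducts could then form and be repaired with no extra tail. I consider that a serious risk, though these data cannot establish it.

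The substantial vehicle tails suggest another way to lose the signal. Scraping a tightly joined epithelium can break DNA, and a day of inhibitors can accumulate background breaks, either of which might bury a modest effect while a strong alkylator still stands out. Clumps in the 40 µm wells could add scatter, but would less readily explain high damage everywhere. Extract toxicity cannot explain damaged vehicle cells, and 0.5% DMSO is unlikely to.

The inhibitors could therefore be doing too little or too much, so what single experiment would tell those apart? A concentration series with vehicle and benzo[a]pyrene at each step would. An excessive dose should give vehicle tails that shrink on dilution, while the inhibitor-free inserts show what the harvest and the cells themselves contribute.

It took direct measurement to find what principles would not predict: differentiated bronchial cultures tend to show raised background at 1 mM hydroxyurea and 10 µM cytarabine, although monolayers tolerate that mixture. Support for this is limited, but it makes masking a real risk here.

Before using more soot, halve both drugs together in steps down to one eighth of your present dose, and include a zero. The likeliest working pair is 0.25 mM and 2.5 µM, kept in the basal medium for all 24 hours. Repeat the extract at whichever level lowers the vehicle tails while clearly revealing benzo[a]pyrene, and accept a negative only if that control responds in the same run.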